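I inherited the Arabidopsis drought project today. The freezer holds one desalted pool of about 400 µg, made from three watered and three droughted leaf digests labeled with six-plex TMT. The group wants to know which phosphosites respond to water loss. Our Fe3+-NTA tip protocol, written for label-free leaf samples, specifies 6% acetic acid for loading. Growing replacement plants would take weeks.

I will equilibrate and load in aqueous 0.5% acetic acid, near pH 3. Once tagged, phosphopeptides can slip through at 6%, while purity and channel ratios still look fine.

The evidence comes from human digests, so I should first try both buffers on small portions of this pool. I will dry and desalt each flow-through with its washes, then re-enrich at 0.5%. Dividing a peptide's first-eluate area by its summed area in both eluates estimates recovery. That is optimistic, because whatever escapes twice goes uncounted.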